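Dear student,

The mushroom bodies of a fly brain glow reliably with an sNPF driver, while nearby clock neurons containing that peptide mostly stay dark, possibly because the driver copies its gene's regulation incompletely. Budget flies from the peptide map and you'll collect far too few cells. A protein's distribution doesn't guarantee a tool's reach.

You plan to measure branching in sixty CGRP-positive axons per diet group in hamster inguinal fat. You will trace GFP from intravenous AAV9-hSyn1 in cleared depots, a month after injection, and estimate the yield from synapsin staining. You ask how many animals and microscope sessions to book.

Your arithmetic also equates having a protein with expressing a construct named for it. Wherever a subtype escapes, its yield falls below the forecast. Synapsin is your peptide map, and CGRP axons may be your clock neurons. You could use every hamster and have almost nothing to trace.

In mouse inguinal fat, systemic AAV9-hSyn1 can miss both CGRP-positive and tyrosine hydroxylase-positive axons, despite abundant synapsin and even with anti-GFP. Nobody knows why, and labs' results vary, so your species needs checking.

Before booking, pilot hSyn1 beside EF1α, which in mice labels both classes with less non-neuronal signal than CAG. Counterstain for both markers and choose by coverage first, background second. Then divide sixty by the traceable GFP-positive CGRP axons per animal to get a minimum group size, keeping enough animals for independent replication.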